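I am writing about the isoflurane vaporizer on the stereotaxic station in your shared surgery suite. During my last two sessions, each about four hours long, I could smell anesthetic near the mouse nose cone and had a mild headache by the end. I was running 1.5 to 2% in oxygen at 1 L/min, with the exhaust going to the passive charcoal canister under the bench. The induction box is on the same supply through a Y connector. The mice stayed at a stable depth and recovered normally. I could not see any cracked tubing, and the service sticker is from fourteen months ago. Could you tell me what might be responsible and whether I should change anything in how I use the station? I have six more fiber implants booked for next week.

The likeliest cause is waste isoflurane escaping around the nose cone. Smelling it and getting a headache suggest real exposure, so please pause using the station until it has been checked, and report both episodes to occupational health or the safety office.

These are the things to check, in order.

- The flow is probably more than the cone and passive exhaust can handle. A mouse generally needs only about 0.3 to 0.5 L/min, subject to the vaporizer's rated minimum. Stereotaxic masks seal poorly around the bite bar, so also check the fit and any diaphragm.
- The canister may be spent or obstructed. Weigh it and replace it if it has exceeded the labeled gain, often 50 g, or has no recorded starting weight. Keep its vents clear and the hose unkinked, since resistance pushes gas out at the cone.
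- The Y connector may be feeding the induction box throughout surgery. That branch needs a shutoff, and the box should be flushed with oxygen into the scavenger before opening.
- A fitting or filler cap seal may leak even when the tubing looks sound. With only oxygen running, brush soapy water on the tubing joints, and check that the cap and drain are tight.

Start with the canister weight and the box branch, which take five minutes. Stable anesthesia makes a large calibration error unlikely, but the vaporizer is overdue if it is on an annual schedule, and a service should include a leak test.

For next week, the most dependable fix is active scavenging designed for rodent masks, or an extraction snorkel beside the cone, since passive canisters cannot capture what escapes there. Ask the safety office to check the station with a vapor monitor beforehand and give you a badge for the first session. If that can't be arranged, move the implants to a station with active extraction. Should the smell or headache return, have a colleague take over the mouse and get fresh air, and seek medical advice if symptoms persist or you could be pregnant.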